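Lung lavage is meant to rank fibres by inflammation, using immune cells rinsed from exposed mice. Long mineral fibres can yield modest counts despite severe injury, possibly because congested tissue holds cells back. In general, a rinse sorts cells by how readily they come free.

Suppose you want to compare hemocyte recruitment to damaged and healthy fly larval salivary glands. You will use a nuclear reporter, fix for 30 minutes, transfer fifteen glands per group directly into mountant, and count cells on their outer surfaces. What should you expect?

Lavage counts the freed cells, whereas you count those left behind, and with no rinse these include every loose bystander. High, scattered counts may therefore mask recruitment.

Unlike lavage, this assay can profit from unequal release. On imaginal discs, moderate washing can reveal recruitment, probably because recruited cells grip better, while vigorous washing can erase it. Labs' findings vary, so check whether glands behave similarly.

1. Mount both groups and a known recruiting condition after zero to five gently rotated ten-minute washes in PBS with 0.1% Tween-20.
2. Look for low, consistent controls while the positive condition retains cells, trying three or four washes first.
3. Keep that protocol for independent samples, and report wash-resistant hemocytes with wash number, duration and agitation.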